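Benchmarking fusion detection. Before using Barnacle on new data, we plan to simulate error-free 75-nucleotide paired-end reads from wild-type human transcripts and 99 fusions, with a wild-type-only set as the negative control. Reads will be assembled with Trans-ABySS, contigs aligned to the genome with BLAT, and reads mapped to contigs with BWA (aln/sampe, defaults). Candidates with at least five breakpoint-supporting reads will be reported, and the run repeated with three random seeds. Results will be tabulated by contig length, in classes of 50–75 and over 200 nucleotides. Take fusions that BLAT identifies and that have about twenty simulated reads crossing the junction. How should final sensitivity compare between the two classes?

Let's follow the twenty junction reads. The assembler breaks them into k-mers, so it can build a junction contig shorter than the reads themselves. BLAT then identifies the fusion, as we have stipulated. So far, both classes survive.

Now we map the intact 75-nucleotide reads back to those contigs. BWA aln seeks essentially end-to-end alignments, allowing only about four differences at this length. On a contig over 200 nucleotides, with the junction reasonably central, the reads fit and we recover most of the twenty. A junction close to an end would cost us some, but we would need to lose sixteen to fail the filter.

On a contig shorter than 75 nucleotides, no read fits completely. At exactly 75, only one starting position fits. Our twenty reads are spread over about 74 starting positions, so we expect roughly 0.3 reads there. Even tolerating a few overhanging bases would give only about one or two. The rest remain unmapped or land on other contigs, such as the wild-type partners, where they give no breakpoint support.

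Could sampe rescue them? It can locally align a read near its mapped mate, but these contigs are too short to anchor the mate either. Error-free reads and new seeds won't change that geometry, and the negative control won't reveal missed fusions.

We should therefore expect high sensitivity for contigs over 200 nucleotides and close to zero for those of 50–75, unless the same fusion also has a longer contig. The short ones are found by BLAT and then discarded at the five-read filter. To recover them, we should use a soft-clipping aligner such as BWA-MEM or extend the contigs before mapping, check that clipped reads count when they span the breakpoint, and tabulate sensitivity before and after filtering.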